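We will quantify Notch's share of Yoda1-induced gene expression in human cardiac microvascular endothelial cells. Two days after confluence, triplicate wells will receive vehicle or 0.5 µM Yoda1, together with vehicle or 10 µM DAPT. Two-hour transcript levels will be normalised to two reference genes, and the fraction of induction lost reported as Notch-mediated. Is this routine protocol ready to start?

Reviewer's comment: Your calculation treats "removed by the blocker" and "carried by the target" as the same quantity. They diverge whenever the blocker alters something else feeding the measurement. Neurophysiologists who define a sodium leak as the current blocked by gadolinium can underestimate it, probably because an opposing current is blocked too.

Your error would run the other way, because the second process supports the response. At these concentrations DAPT diminishes Yoda1-evoked calcium entry by nearly a third. Any calcium-sensitive transcript could thus acquire a spurious Notch share, and a modest loss would not even implicate γ-secretase.

Make two additions before starting. Record calcium in parallel fura-2 wells with the inhibitor present, integrating over a window that includes the sustained phase, and report the loss without subtracting it from the transcript result. Then repeat both measurements with 5 µM GI254023X, which suppresses Notch1 cleavage at the ADAM10 step without detectably disturbing entry. Claim pathway dependence only where this also reduces induction.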